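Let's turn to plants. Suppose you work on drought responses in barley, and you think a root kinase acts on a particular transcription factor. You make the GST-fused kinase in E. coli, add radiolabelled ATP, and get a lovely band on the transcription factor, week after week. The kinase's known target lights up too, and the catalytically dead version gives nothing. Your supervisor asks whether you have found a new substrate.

Most of you would say yes. But what did you put in the tube? You added a fusion protein, plus whatever purified with it. Such a preparation can label something the kinase alone does not, and still look perfectly normal on the known target. GST might change conformation or binding, or bring a contaminant along. We don't know the cause, and with evidence from just one kinase, we don't know how common it is.

Now imagine that this has happened to you. Does the known target light up? Yes, because the enzyme is active. Is the dead mutant blank? Yes, because the extra activity needs the active site too. Would papers using that fusion agree with you? They very well might.

So here is the thing to write down: take the tag off, and compare both substrates side by side.

Divide one preparation. Cleave half, clear out the GST and protease, and give the other half the same handling without protease. Run a stained gel to see that cutting is complete and the kinase intact. Make a His-tagged version as well, and ideally one from another host. Give each form both substrates, keeping molarities, times and exposures equal. Titrate until you are in the linear range, subtract background, and divide the transcription factor signal by the known target signal. That division stops you mistaking a tired enzyme for a change in specificity. If another kinase is known to hit the site, titrate it in parallel, and try your substrate in its native form.

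Does the ratio hold across forms, with the dead mutant silent? Report direct phosphorylation in vitro and its relative efficiency. Does only the new band go? Then, at your assay's sensitivity, the activity depends on the tagged preparation. Do both go? You have probably damaged the enzyme.

Today, tell your supervisor that the fusion preparation labels the protein and tag independence is untested. What happens in a barley root will take other experiments.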